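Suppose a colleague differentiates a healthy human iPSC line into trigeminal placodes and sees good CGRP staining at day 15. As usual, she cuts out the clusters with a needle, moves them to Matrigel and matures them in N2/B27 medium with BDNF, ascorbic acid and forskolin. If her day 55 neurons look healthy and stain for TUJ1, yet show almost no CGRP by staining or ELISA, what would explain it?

Readings like these arise because CGRP largely disappears soon after placodes are picked away from the surrounding flat cells. Passaging alone does not do this. Whether the flat cells instruct peptidergic fate or simply give trophic or density-dependent support is unknown, but keeping them preserves both CGRP and its release in response to inflammatory soup. Next time, she should lift the entire day 15 culture with Accutase, replate it on Matrigel at 200,000 cells/cm² and mature it to at least day 55, accepting mixed wells until harvest.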